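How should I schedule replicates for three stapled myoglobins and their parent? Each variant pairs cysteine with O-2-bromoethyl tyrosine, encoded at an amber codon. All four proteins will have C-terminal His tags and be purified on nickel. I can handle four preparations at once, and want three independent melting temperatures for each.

Truncated chains might seem a threat to your curves, but they lack the C-terminal tag and will wash through. The schedule depends more on whether a reactive protein comes through purification as single chains, since groups intended to link internally can also link neighbours. With chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, tagged, nickel-purified myoglobin can oligomerize, for unknown reasons, and I would have you allow time for tag-free ion exchange and a night at pH 8.5.

Your bromoethyl tyrosine is less reactive, however, and works with His tags, so keep the nickel columns. Run three rounds from separate colonies, each containing the parent and all three variants. Keep buffer, concentration and heating rate constant, subtract the parent's melting temperature within each round, and report the mean and spread of the three differences.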